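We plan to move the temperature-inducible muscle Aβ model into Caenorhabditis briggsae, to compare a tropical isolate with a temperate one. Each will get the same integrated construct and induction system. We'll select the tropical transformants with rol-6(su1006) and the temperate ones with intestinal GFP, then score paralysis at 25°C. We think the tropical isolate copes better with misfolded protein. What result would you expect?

Each isolate is getting its own selection tool, and that tool stays in the animal during the measurement. Whenever this happens, a difference introduced during construction can be mistaken for one that nature supplied.

My tentative guess is that the tropical line will paralyze later even if your idea is wrong. In the C. elegans version of this assay, Rollers paralyze later than strains with the same construct and intestinal GFP, although you might expect their disturbed movement to hasten it. The evidence comes from few strains and the cause is unknown, so it may not hold in C. briggsae. If it does, you would get exactly the result you hope for and report it as natural resistance.

Since rol-6 can imitate protection, compare paralysis only between lines with the same marker. Ideally, make both isolates with each marker. Pilot each line, scoring every two hours from 12 hours after upshift and adjusting for the new species. Then run three populations totaling over 100 worms per line, at least three times, and check Aβ levels by immunoblot. If the tropical isolate really is more resistant, it should reach 50% paralysis later both in the Roller pair and in the GFP pair.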